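A hasty reader might decide that stretching does not stimulate protein synthesis in isolated mouse muscle. In buffer containing glucose and amino acids, growth signalling rises but synthesis shows no detectable change. In complete culture medium both rise, possibly because it is more nourishing, although the ingredient responsible is unknown.

Retinal pigment cells invite a similar mistake. Red light leaves their nitric oxide signal unchanged in buffer without fuel, but raises it when pyruvate is included. With succinate the signal falls, possibly because that fuel enters respiration elsewhere.

These cases need not share a mechanism. In both, what looks like a fixed property of the cells depends on their provisions.

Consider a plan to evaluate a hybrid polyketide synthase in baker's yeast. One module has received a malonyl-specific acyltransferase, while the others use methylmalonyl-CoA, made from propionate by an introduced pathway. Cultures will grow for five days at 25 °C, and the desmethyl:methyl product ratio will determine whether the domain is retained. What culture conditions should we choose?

Again a capacity is to be judged from performance, which can be no better than supplies allow. Medium with propionate alone would resemble the muscle's buffer, supporting some activity without necessarily supporting the one under test. If malonyl-CoA is scarce, the swapped module may use the abundant alternative, and its methyl product would wrongly condemn the domain.

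The analogies cannot tell us whether yeast has this shortage. E. coli fed propionate does, and its malonyl swaps can yield predominantly methyl product. Feeding malonate to a host given MatC for import and MatB for activation can alter that ratio over a hundredfold.

The yeast test should therefore vary malonyl-CoA, which may take new genes as well as a better medium. Express MatB with a malonate importer that functions in yeast, since bacterial MatC cannot be assumed to do so. Compare this strain with its parent at constant propionate, titrating malonate from zero through the 20 mM used in E. coli. If supply was limiting, absolute desmethyl titre should climb. Verify by LC-MS that malonyl-CoA increased before rejecting the domain.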